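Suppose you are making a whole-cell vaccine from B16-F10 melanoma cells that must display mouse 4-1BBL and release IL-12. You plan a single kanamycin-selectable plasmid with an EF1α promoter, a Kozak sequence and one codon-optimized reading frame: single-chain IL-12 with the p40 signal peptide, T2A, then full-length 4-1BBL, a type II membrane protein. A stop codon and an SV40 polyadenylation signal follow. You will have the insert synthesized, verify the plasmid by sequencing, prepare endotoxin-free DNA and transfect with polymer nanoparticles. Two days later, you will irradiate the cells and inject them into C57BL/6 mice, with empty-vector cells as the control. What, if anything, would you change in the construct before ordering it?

EF1α should work well in B16-F10, and a two-day transient transfection needs no mammalian selection marker. Single-chain IL-12 avoids having to balance two subunits, provided both are the mouse versions. Irradiation should stop division without immediately stopping expression, and endotoxin-free DNA with an empty-vector control reasonably covers inflammation from delivery.

That leaves the junction. A 2A peptide naturally separates viral proteins made in the cytosol, and using it assumes that each product then finds its destination independently. Your first product is secreted, so the ribosome will already be docked on the ER translocation channel when it reaches T2A, and it continues translating from there.

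A downstream protein with its own cleavable signal peptide usually tolerates this, because its beginning belongs in the ER anyway. However, 4-1BBL must leave roughly eighty residues in the cytosol before its internal anchor appears. That tail could follow IL-12 into the channel and compromise orientation, while any failed skipping would leave it attached to a protein already in the lumen. The anchor may well sort things out, but you risk cells that release plenty of IL-12 and display too little ligand, which sequencing would never reveal.

Adding a furin site would not help, since furin acts after membrane insertion. Reversing the order eases the targeting problem, but leaves the T2A remnant on the extracellular end of 4-1BBL, near its receptor-binding domain. Starting translation separately avoids both concerns and costs little before synthesis.

I would therefore order 4-1BBL first with its own stop codon, followed by an IRES and single-chain IL-12 with its signal peptide, keeping everything else. Expression after an IRES is usually lower, which a cytokine this potent should tolerate. Before injecting, check the irradiated cells for surface 4-1BBL by flow cytometry without permeabilization, and their medium for IL-12 p70 by ELISA. I am unsure that the original would fail, but fairly confident that this version will put both proteins where you need them.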